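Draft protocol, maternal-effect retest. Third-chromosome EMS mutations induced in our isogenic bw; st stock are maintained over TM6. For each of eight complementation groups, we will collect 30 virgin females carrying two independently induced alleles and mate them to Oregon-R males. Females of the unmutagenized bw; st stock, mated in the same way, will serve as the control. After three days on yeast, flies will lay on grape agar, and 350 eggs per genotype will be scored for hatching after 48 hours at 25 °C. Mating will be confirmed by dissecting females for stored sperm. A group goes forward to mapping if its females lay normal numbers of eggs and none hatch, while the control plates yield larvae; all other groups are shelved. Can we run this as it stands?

I'll start with the chromosomes going into the mothers. EMS leaves unrelated mutations that could cause sterility in homozygotes, but two independently induced alleles will normally leave those heterozygous. A variant already in the parental stock would be shared, but the unmutagenized bw; st females test exactly that background.

Could a balancer female slip into the collection and supply larvae that wrongly shelve a group? TM6 carries a dominant Ubx marker, so excluding it is routine sorting. With bw retained in the stocks, the desired females also have white eyes, while their balancer sisters have brown ones. I see no need for another step there.

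Next comes mating. Unmated females lay eggs that never hatch, but the dissections address that. Infertile Oregon-R males or an incompatibility between the stocks would show in the control. Stored sperm doesn't prove that each egg was fertilized, so a group with defective fertilization could pass, but that would still be a real, mappable defect of the mother's genotype.

Each embryo then receives a wild-type paternal third chromosome, so ordinary recessive zygotic lethality can't explain complete failure. That chromosome might rescue some maternal defects, and weak allele pairs might let a few embryos through. Those groups would be shelved, but the rule evidently selects strict, fully penetrant maternal effects, which are also the cleanest to map. Shelving doesn't claim that the others have no phenotype.

Finally, the eggs sit on agar. Hatching normally takes about a day at 25 °C, so 48 hours allows for considerable delay. Larvae may crawl off, but they leave empty shells, and bad plates would affect the control too. The requirement for normal egg numbers separates out gross oogenesis defects, and zero hatching among 350 eggs puts the true rate below roughly 1%, treating eggs as independent.

I'm confident that the crosses and controls support the decision being made, and I would run the protocol as it stands.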